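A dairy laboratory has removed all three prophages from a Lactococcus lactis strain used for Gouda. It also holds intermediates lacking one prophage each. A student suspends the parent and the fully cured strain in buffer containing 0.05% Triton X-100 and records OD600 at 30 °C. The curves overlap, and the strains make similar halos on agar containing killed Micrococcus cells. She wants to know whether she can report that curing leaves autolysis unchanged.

**1. Do her observations justify that report?**

They support it only for the conditions tested. Triton permeabilizes the membranes of both strains, which can remove a difference in how well those membranes restrain lysis. Halos reflect hydrolase action on dead target cells and can miss the same difference. Repeating the run at 30 °C without Triton may not help, because both strains may barely lyse. Her most important missing comparison is detergent-free buffer at 37 °C, where warming increases lysis.

**2. How should she run the next experiment?**

She should grow at least three independent cultures of each strain to an OD600 near 0.6 and pellet them at 5,000 × g for 15 minutes at 4 °C. After one wash in 50 mM potassium phosphate, pH 7.0, she should resuspend them in that buffer to about 0.7.

Each suspension goes onto a 30 °C plate and a 37 °C plate, both with and without 0.05% Triton. If wells are scarce, heat-killed controls go first and the 37 °C pair stays. She should read OD600 every 15 minutes, continuing longer if little happens. Percentage lysis is 100 × (1 − ODt/OD0), using blank-corrected values at time t and time zero. She should compare strains within each condition against the variation among cultures, then repeat on another day.

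**3. What if the strains separate only in warm, plain buffer?**

Together with equal halos, that would suggest a membrane-related change, though it would not prove one. A gap surviving in Triton would favor hydrolases or the wall. She should test the intermediates in the condition that separates the strains, then restore the suspect prophage, since curing can introduce other mutations. Either strain could be faster. The approach rests on one strain family, and any claim about Gouda needs testing in cheese.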